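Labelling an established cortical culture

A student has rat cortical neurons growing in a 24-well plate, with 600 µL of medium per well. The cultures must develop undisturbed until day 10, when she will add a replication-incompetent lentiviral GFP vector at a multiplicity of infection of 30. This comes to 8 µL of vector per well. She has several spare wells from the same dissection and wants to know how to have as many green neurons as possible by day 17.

She should add hyaluronidase together with the vector. As neurons mature, they surround themselves with a hyaluronan-rich matrix whose pores can be smaller than a lentiviral particle. Vector added alone therefore appears to miss neurons that it could otherwise transduce, and Polybrene is a poor remedy because it is toxic to them. Digesting the matrix may add roughly ten to twenty percentage points of coverage.

1. On day 10, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL, three times the final 30 U/mL. The mass in milligrams is the units required divided by the lot's activity in U/mg. At 750 U/mg, 10 mL needs 1.2 mg.
2. Leave 392 µL of conditioned medium in each well, which is two-thirds of the final volume minus the vector.
3. Add 200 µL of warm stock, then 8 µL of vector, and rock gently. There is no preincubation or wash.
4. Leave both in place for at least 48 hours. Afterwards, change one-third of the medium twice weekly.
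5. On day 17, score the fraction of NeuN-positive cells that express GFP. A total cell count would include glia.

The spare wells should compare 0, 10 and 30 U/mL, with death measured by propidium iodide and Hoechst three and seven days after treatment. Neither enzyme dose is expected to cause detectable extra death. Higher doses are unsafe, since 100 U/mL can injure young cultures and 300 U/mL kills most cells.

Hyaluronan also influences neurites and synapses. She should check her readout with and without enzyme, reduce or omit it if the readout shifts, and treat all experimental groups alike. The evidence is limited to cultures treated at 5–12 days, the benefit declines with age, and preservation of fine morphology is untested. The method is unsuitable when perineuronal nets must remain intact.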